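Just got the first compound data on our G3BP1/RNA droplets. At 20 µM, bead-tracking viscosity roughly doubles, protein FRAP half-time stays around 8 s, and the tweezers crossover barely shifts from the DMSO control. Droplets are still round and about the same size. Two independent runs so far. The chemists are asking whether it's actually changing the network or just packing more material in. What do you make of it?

These data can't yet separate a denser network from a longer-lived one. Viscosity scales roughly as modulus times relaxation time, but the crossover can track fast chain motion and barely move while the network slows. Unchanged FRAP argues against much slower protein exchange, although it may miss changes in the RNA network. Droplet size says little about concentration.

I'd do these in order:

1. Fit the existing tweezers G′ and G″ together to two Maxwell modes, or one if that suffices. A longer slow time suggests slower network rearrangement, while doubled moduli at unchanged times suggest more material or contacts. Bootstrap over droplets, since twofold can be within error, and measure lower frequencies if the slow time is poorly constrained. The mode viscosities should sum to about the bead value. If they don't, suspect bead sticking or a slow mode outside the tweezers' range, and repeat with PEG-passivated beads of two sizes.
2. Measure dense-phase protein and RNA by confocal intensity, checking that the compound doesn't fluoresce or quench. Quantitative phase imaging is a good label-free fallback. Even a 30 to 40% concentration rise could double the modulus, whereas no rise points to added or longer-lived contacts.
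3. Run a third independent preparation at 0, 5, 20 and 50 µM, solubility permitting, with matched DMSO and droplet age. Add RNA FRAP if you can.

For now, I'd tell the chemists: "Viscosity is about twofold higher in two runs. Refitting will test whether the network rearranges more slowly, and concentration measurements will test whether packing explains it."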